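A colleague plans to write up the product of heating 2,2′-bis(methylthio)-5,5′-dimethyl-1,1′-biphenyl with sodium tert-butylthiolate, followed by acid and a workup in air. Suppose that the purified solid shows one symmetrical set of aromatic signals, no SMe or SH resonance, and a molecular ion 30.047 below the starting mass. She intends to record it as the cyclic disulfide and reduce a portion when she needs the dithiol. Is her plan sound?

Her assignment is right. Absent SMe and SH signals can mislead when they are the only evidence, because a dibenzothiophene lacks both as well. That one-sulfur ring is the main product when the 5,5′-bis(corannulyl) analogue is heated with excess sodium tert-butylthiolate in DMF at 160 °C and quenched with HCl.

Here, however, the molecular ion already answers the question. A drop of 30.047 corresponds to two carbons and six hydrogens, which is the loss of two methyl groups with both sulfurs retained. The dibenzothiophene would lie 62.019 below the starting material, and the dithiol 28.031 below it. The NMR spectrum of the purified solid agrees with the mass, so she has no reason to make a reference compound or alter her conditions.

She should report the calculated and observed masses with the NMR data in the normal way. When she wants the dithiol, she can use her standard reduction under nitrogen, acidify, and look for the SH signal. The plan is approved as written, and the solid goes into the record as the cyclic disulfide.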